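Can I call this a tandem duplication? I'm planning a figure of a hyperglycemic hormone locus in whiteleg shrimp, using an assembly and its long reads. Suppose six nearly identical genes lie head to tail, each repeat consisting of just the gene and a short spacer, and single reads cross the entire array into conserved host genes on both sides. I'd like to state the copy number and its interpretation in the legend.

Yes. Near-identical hormone genes need a second look when their surroundings are unknown, because this shrimp carries a large, multicopy integrated virus whose host-like genes appear to push up family counts. The question is always what unit was repeated.

Your spanning reads would answer that directly. The unit is one gene plus a short spacer, the array sits between conserved host genes, and nothing in it is viral. Draw the array with its flanking genes and supporting reads, and describe it as six host copies produced by tandem duplication.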